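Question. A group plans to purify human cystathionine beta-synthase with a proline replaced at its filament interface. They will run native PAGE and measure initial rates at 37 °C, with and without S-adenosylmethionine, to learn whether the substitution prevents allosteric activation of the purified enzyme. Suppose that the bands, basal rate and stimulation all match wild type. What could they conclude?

Answer. Normal behaviour in an interface variant invites caution, because a readout that needs only the building blocks can hide a failure to join them. Dimers of this enzyme catalyse and respond to activator, so a variant can give these results and still show almost no filaments by cryo-EM.

That error arises only when the readout substitutes for some further outcome. Here the group is asking about activation, and rates with and without activator measure it directly. The variant may well have lost its filaments, but whether the stimulated protein is a dimer or a polymer, it has been stimulated.

They can conclude that the substitution does not prevent allosteric activation under these assay conditions. They should report both rates and the fold activation beside wild type, with the usual replicates, and need no imaging to support that claim.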